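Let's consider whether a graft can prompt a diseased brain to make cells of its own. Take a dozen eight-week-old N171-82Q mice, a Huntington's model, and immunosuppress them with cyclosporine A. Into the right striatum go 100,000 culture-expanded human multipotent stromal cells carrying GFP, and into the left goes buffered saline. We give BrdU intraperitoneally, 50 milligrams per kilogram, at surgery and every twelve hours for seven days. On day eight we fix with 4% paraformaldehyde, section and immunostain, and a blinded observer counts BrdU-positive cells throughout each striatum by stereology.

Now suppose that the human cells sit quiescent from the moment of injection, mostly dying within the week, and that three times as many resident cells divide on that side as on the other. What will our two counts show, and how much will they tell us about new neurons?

I picture a human cell arriving in the right striatum. BrdU washes past for roughly an hour or two after each injection, but the cell never enters S phase. Could it still be miscounted as a dividing host cell? To distort the comparison, thousands of grafted cells would need to become strongly labelled and survive to day eight. These cells are quiescent and mostly dying, and DNA repair incorporates far too little BrdU to matter at this dose. They weren't labelled before grafting either, so their remains have no store of BrdU to pass on.

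Next I follow a resident cell. If it copies its DNA during a pulse, it and its daughters are marked. Some divisions fall between pulses, but that happens on both sides, and repeated dosing limits dilution of the label. Further divisions, death and migration can shift the final ratio, although nothing here suggests that they would erase a threefold difference.

What kind of cell am I following, though? On either side it experiences a needle wound, and on the right it also meets dying foreign cells. Microglia, astrocytes and oligodendrocyte precursors can all respond by dividing, and cyclosporine, which mainly restrains T cells, won't abolish that. Their nuclei stain just like that of a neuroblast arriving from the subventricular zone, and they could readily supply most of the excess. Even a true neuroblast would be at most eight days old at fixation, weeks short of maturity.

I therefore expect roughly three times as many BrdU-positive cells on the right, correctly reflecting increased host proliferation with a negligible human contribution. The counts alone won't tell us whether any new neurons were made. For that I'd co-stain BrdU with doublecortin, alongside Iba1, GFAP and Olig2, and look for BrdU and NeuN in the same nuclei about four weeks after labelling.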